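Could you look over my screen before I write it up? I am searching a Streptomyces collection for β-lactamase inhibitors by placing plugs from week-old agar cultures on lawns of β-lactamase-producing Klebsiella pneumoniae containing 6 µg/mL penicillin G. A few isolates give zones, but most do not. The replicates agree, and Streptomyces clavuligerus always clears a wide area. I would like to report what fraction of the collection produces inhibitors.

Retest your negatives first. At 6 µg/mL, partly inhibited enzyme can probably still protect the lawn, hiding weak producers. Neither replication nor your strong control would expose this.

Put plugs on matched plates containing 0, 6 and 60 µg/mL penicillin G, checking that lawns stay confluent and sterile plugs give no zone. Clearing only at 60 suggests a weaker or scarcer inhibitor, whereas clearing without penicillin indicates an antibiotic. Report isolates blank throughout as "not detected" under your conditions. Evidence for 60 is limited, so let this comparison show what it adds.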